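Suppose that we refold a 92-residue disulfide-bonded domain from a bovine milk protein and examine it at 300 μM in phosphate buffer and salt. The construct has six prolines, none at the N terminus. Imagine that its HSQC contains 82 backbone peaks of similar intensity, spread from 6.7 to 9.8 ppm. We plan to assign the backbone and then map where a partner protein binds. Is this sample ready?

The answer follows from what determines the number, positions and widths of the peaks.

First, derive the count. Each backbone NH gives one peak. Prolines have no amide proton, and the free N terminus exchanges too quickly to be seen. We therefore expect 92 − 6 − 1 = 85 peaks, leaving side-chain signals aside. A count of 82 is about 96% of that, and overlap or exchange easily accounts for three absences.

Second, consider position. In a coil, amides experience similar averaged surroundings, so their protons gather at roughly 8.0 to 8.5 ppm. A fold gives them distinct hydrogen bonds and neighbors. A spread of 3.1 ppm indicates such a fold.

Third, consider width. Larger particles tumble more slowly, which broadens signals from rigid residues until only flexible segments remain visible. A nearly complete, evenly intense set shows that the core is not being hidden this way.

That last effect is the probable, though unconfirmed, reason why refolded TGM-D1 from Heligmosomoides polygyrus gives mainly random-coil peaks. The same protein shows many dispersed peaks at 20 μM in 10 mM CHAPS. When a refolded domain is poorly dispersed, it is therefore worth recording under those conditions before remaking it, and testing binding through its labeled partner without detergent.

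Here, however, the peaks are already dispersed and almost all present in ordinary buffer. There is nothing substantial to recover, and diluting from 300 to 20 μM would cut the signal fifteenfold.

Proceed in the normal way. Prepare ¹³C,¹⁵N-labeled protein by the same refolding protocol and confirm that its HSQC matches. Collect triple-resonance spectra and assign the backbone. Then titrate unlabeled partner into the labeled domain in matched buffer, record an HSQC at each point, and map changes in shift and intensity onto the assignments. Use the sample conditions you have, without CHAPS.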